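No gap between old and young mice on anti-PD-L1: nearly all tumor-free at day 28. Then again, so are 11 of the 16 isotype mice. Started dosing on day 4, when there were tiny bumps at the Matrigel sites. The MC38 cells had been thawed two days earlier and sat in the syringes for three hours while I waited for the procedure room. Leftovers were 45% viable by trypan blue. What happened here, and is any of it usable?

Most likely the tumors never established. MC38 should take in nearly every control, but freshly thawed cells left for three hours gave you a small live dose mixed with dead cells, which may also have immunized the mice. The day 4 bumps were probably mostly Matrigel.

With 11 of 16 controls tumor-free, you can't conclude anything about age or trust the apparent cures. Keep the take rates by age as pilot information, but don't analyze only the mice that grew tumors. The tumor-free animals aren't naive anymore, and rejecting a rechallenge wouldn't prove a drug effect.

For the repeat, passage the cells two or three times, test for mycoplasma and harvest in log phase at over 90% viability. Harvest only once the room is yours, keep the suspension on ice, and mix and load just before injecting, ideally within 30 to 60 minutes. Give 500,000 cells in 100 µL PBS without Matrigel, alternating old and young cages, and recheck viability afterward.

Randomize within each age when tumors reach 50 to 100 mm³ and have grown across two measurements, usually days 7 to 10. Then give 200 µg antibody every three days for three or four doses.

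Before spending more old mice, test the preparation in five young ones. If healthy cells also fail, get a fresh MC38 stock and confirm the hosts' C57BL/6 background.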